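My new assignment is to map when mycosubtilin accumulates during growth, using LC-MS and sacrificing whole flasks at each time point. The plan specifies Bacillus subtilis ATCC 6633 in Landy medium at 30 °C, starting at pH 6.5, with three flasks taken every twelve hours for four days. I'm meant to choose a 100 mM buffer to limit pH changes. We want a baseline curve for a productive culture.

What catches my eye is pH 6.5 with this particular strain. The pKa tables point to MES, yet it would give me roughly a sixth of the mycosubtilin that MOPS would. It would change the curve's shape too. With MES, product and biomass decline in stationary phase, whereas mycosubtilin holds up with MOPS from 6.5.

Why does it happen? The two media drift differently, which might explain a share of the gap. It can't explain everything, since the MES reagent still inhibits when pH is clamped. Whether the molecule itself or an impurity does the damage remains unresolved, so I can't assume that a fresh bottle would help. Side-by-side flasks would show whether our lot carries a penalty, but separating that from drift would take pH-controlled cultures with and without it.

None of this alters my choice, because omitting the reagent avoids either culprit. I'll accept just under a unit of drift, note each flask's pH, and quantify surfactin separately. The whole series gets MOPS free acid at 20.9 g/L, adjusted to pH 6.5.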